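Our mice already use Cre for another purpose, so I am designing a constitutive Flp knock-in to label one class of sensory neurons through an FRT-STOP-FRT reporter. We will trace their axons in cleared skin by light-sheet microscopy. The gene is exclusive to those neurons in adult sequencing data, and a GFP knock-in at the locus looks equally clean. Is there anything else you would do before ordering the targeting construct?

Yes, examine the gene separately at every stage from oocyte through cleavage, blastocyst, implantation and early post-implantation development. Flp, like Cre, leaves a heritable mark, so an early pulse invisible in adult GFP mice could label the entire skin. Tnfrsf17 (BCMA) is restricted to antibody-secreting cells in adults, yet it is transcribed in 4- to 8-cell embryos and its constitutive Cre labels everything.

Early transcripts do not prove recombination, but they favor an adult-induced recombinase with uninduced controls. Whichever you build, compare several tissues from the first litter with those of Flp-negative reporter littermates.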